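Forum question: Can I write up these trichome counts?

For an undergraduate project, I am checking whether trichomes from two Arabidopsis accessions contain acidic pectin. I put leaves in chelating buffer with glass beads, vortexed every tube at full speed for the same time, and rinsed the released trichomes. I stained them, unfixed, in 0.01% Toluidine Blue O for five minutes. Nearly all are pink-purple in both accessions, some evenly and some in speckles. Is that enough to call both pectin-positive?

Best answer: Yes, your five-minute stain supports that reading.

A short incubation causes trouble when whole, unfixed trichomes have been collected by gentle magnetic stirring. Most of those are still faint at five minutes and need about an hour, so an early count makes them look short of pectin. The likely explanation, though it is unproven, is that undamaged cells let dye in slowly.

You vortexed yours, and vortexed trichomes mostly take up this dye within a few minutes. Your slides agree, since hardly any are pale. You have no reason to repeat the work with a longer incubation.

Go ahead and score aqueous mounts by brightfield. Record each whole trichome as pink-purple, blue-green, mixed or faint/unstained, and divide each count by the total examined, including the few pale ones. Both even and speckled pink-purple indicate acidic pectin. Ignore any clumps stuck to the outside, which are probably leaf debris. In your methods, give the vortex setting and duration alongside the staining time so that someone else can reproduce the result.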